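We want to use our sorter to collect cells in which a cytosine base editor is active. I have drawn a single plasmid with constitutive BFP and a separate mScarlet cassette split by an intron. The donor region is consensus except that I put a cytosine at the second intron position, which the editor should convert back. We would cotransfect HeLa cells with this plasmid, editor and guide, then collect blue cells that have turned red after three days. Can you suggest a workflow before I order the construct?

Redesign the starting state first, because it will probably be red without editing. A lone donor substitution between consensus flanks is tolerated in overexpressed reporters, likely because U1 still pairs and many plasmid copies compensate for inefficient splicing. You would largely be sorting for transfection.

1. Give the sensor two hits. Keep your cytosine and also change either the first intron base or a flank (the last exon base or intron positions three to six), preserving the encoded protein. Editing then leaves one hit, and need not restore a canonical donor.

2. Clone several candidates and their expected products. Transfect each without editor, alongside the parent. Among blue cells, require background red from the starting state and strong red from the product. This behavior is known from only one intron in two lines, so verify it in yours.

3. Confirm that nickase alone produces no red cells.

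4. With identical gates, divide percent red after editing by percent red for the cloned product, and report intensity too.

5. Sequence edited reporters, then clone and test bystander products, since exon edits can destroy fluorescence.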